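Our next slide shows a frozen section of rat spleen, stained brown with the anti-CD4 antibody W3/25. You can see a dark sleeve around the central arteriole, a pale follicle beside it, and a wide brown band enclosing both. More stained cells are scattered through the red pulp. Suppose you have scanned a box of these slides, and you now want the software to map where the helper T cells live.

Before you let it label every brown cell a T cell, divide the image into compartments. That wide band is the marginal zone, and its color comes mainly from B cells. Most marginal zone B cells in the rat have CD4 on their surface, which mouse immunology would never lead you to expect. Raising the threshold won't rescue you, since close to half have about as much as a T cell does.

Read the sleeve around the arteriole as mainly T cells, and the red pulp signal as mainly macrophages and monocytes. The follicle is pale because follicular B cells don't stain.

To build your map, co-stain for CD3 or the T-cell receptor and accept only double-positive cells. On a neighboring section, pair CD4 with IgM or HIS57 to confirm what occupies the band.

Notice what this predicts. Depleting with anti-CD4 should take away many marginal zone B cells while sparing follicular ones. That is an inference from staining, so count both populations if you ever try it.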